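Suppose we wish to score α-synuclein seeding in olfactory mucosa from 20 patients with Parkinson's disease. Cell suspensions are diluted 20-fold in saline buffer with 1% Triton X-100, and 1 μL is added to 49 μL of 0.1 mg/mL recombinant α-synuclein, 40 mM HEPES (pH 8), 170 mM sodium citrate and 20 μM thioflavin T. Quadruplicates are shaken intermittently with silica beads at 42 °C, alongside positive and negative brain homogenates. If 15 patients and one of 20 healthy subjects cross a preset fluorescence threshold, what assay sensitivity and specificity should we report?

Misfolded α-synuclein in a sample acts as a template for the recombinant protein. Shaking with beads breaks the growing fibrils into new seeds, and thioflavin T fluoresces as it binds them, so seeded wells cross the threshold well before spontaneous aggregation begins. Detergent can alter these kinetics, but the Triton is diluted 50-fold to about 0.02% and is the same for patients and healthy subjects. It is simply part of the assay whose performance we are measuring.

Sensitivity is the fraction of patients who test positive, and specificity is the fraction of healthy subjects who test negative. With the brain controls behaving as expected and one rule for scoring all quadruplicates, we should report **a sensitivity of 75% (15/20) and a specificity of 95% (19/20)**. The exact 95% confidence intervals are approximately 51–91% and 75–99.9%, respectively, their width reflecting the small groups. These figures describe how well the assay distinguishes diagnosed Parkinson's disease from healthy controls using olfactory mucosa.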